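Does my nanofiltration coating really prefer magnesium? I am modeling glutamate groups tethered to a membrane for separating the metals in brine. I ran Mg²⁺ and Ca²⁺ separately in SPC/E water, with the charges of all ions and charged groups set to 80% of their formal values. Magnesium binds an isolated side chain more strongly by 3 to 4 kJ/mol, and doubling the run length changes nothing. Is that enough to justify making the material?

Not yet, because your charges could produce that entire gap. A factor of 0.8 is reasonable for Mg²⁺ but can underbind Ca²⁺, which gives up less charge to neighboring oxygens. Extra sampling only makes that error more precise.

Calibrate the metals individually on acetate. Try 0.85 for calcium and 0.80 for magnesium, scaling the partner equally and preserving neutrality. Bias both ion–carbon distance and hydration number in well-tempered metadynamics, then compute

ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex).

Here Pb/Pu is the reweighted bound-to-unbound ratio, Vu is the accessible unbound volume, and the γ terms are activity coefficients. Test several bound-state cutoffs around 0.4 nm. Tune each factor until binding falls within the experimental acetate range, keeping metal–oxygen distances near 0.23 nm for calcium and 0.21 nm for magnesium.

Now repeat the coating calculation, and trust only selectivity well beyond acetate's. Since 0.85 has little validation beyond its acetate fit, confirm any promising result with a mixed-metal uptake measurement.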